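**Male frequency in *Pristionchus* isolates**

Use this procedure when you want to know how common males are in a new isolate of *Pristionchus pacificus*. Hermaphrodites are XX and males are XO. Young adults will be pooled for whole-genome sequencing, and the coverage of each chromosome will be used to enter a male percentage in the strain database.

1. Pick unmated young hermaphrodites and process them alongside the pools. XX animals can mimic a mixed sample, as *Strongyloides ratti* larvae do with X:autosome ratios of about 0.7 in amplified Illumina libraries. That estimate has one dataset behind it, other labs' results are mixed, and its relevance to *Pristionchus* is open, so we check for ourselves.
2. Divide X depth by autosomal depth to get b for the hermaphrodites and R for each pool. Measuring b matters most, because wrongly assuming it is 1 when it is 0.9 would turn a male-free pool into 20% males.
3. Compare hermaphrodite X and autosomal windows of matching GC content, since GC bias is the leading suspect for such deficits. If a gap survives matching, inspect the mapping.
4. Choose the formula from b. When b is near 1, enter 2(1 − R) as a percentage. Otherwise try 2(1 − R/b), which requires a shared bias and equal DNA per animal. Its real-world accuracy has yet to be shown, so enter that result as provisional.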